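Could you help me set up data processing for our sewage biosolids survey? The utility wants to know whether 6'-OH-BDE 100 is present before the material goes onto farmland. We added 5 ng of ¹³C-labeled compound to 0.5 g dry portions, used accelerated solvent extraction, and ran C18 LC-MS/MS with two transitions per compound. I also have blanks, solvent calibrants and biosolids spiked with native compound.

Plan to integrate a pair of peaks. Your analyte and its label both transform into an unidentified OH-pentaBDE that comes off the column a little sooner. Accelerated solvent extraction drives this further than your calibrants suggest, so looking only for the parent could wrongly clear a batch.

First, overlay spiked biosolids on a calibrant. The extent of conversion in your material is not established, so confirm that the earlier peak appears in both channels and note the spacing.

If it does, find the labeled pair afresh in each injection, allowing for matrix shifts. Count native signal only where it lines up with those peaks and has the confirmation transition, since other isomers share these transitions. Flag anything detected solely as product.

Next, compute R throughout as native parent plus product area, divided by labeled parent plus product area. Regress calibrant R on the native/labeled concentration ratio for slope a and intercept b. Your concentration is [(R − b)/a] × 10 ng/g.

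Finally, give the utility your spike recoveries, because adding the peaks does not guarantee full correction.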